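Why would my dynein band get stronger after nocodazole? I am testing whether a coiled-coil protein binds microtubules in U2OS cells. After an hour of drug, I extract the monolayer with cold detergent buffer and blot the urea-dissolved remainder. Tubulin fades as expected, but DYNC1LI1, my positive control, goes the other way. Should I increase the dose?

Keep the dose, since falling tubulin shows that it works. Nocodazole can drive dynein onto the nuclear envelope, which your detergent leaves behind. The band counts every retained pool, so that gain can outweigh the loss from microtubules. Dynactin, BICD2 and LIS1 tend to rise too, probably for the same reason. Switch your positive control to MAP4 or EML4, and never normalise to dynein. Cell lines may differ, so check for nuclear rim staining with and without drug, before and after extraction. Do the same for your candidate.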